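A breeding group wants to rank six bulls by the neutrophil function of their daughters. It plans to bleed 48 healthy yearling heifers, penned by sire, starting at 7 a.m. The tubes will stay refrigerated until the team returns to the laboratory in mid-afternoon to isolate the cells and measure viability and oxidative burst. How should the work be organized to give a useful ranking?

**1. What is the usual approach, and what is wrong with it?**

Teams collect everything and process it later, trusting the cold. Yet viability after isolation, near 90% for blood chilled up to three hours, is about 80% by six, and burst is lower too. With pens bled in turn, each sire's daughters wait a different time, so storage damage could pass for inheritance.

**2. How should collection change?**

Split it into batches small enough that isolation starts within three hours of each batch's first bleed. Include daughters of every bull in each batch, mix their order and record every tube's delay. Hold the blood at a steady 4°C, off ice.

**3. What would justify a longer wait?**

Paired tubes from a few heifers would have to agree. Process one immediately and the other after the real journey and longest delay, comparing burst and the share of neutrophils negative for both annexin V and propidium iodide. Without that agreement, rank the bulls only on batches started within three hours.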